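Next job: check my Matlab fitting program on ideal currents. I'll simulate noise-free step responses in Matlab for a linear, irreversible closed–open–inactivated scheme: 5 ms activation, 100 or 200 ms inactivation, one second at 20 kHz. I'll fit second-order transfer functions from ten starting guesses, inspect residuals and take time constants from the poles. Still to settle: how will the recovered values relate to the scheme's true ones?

The recovered time constants should equal the true ones to within numerical precision: 5 and 100 ms in one case, and 5 and 200 ms in the other.

The reason is that the scheme is linear and irreversible. With activation rate a and inactivation rate b, and all channels initially closed, the open fraction is

O(t) = [a/(a − b)][exp(−bt) − exp(−at)].

For a step input, the transfer function is as/[(s + a)(s + b)], which is exactly second order. Its numerator has a zero at the origin because the current decays completely, so I'll leave the numerator free to fit that. With no reverse transitions to mix the rates, the poles are simply −a and −b. I should get −200 per second for activation and −10 or −5 per second for inactivation, and the time constants are their negative reciprocals.

Could the sampling or record length bias them? At 20 kHz there are 100 samples per activation time constant, and one second covers five of the slowest time constants. The tail left unrecorded is under 1% of the peak, and a noise-free fit doesn't need it. The poles are also separated 20- or 40-fold, so they are easy to resolve.

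Converged fits should agree across starting guesses, with residuals essentially zero. A stray start with large residuals would be a convergence failure, while a consistent mismatch would point to an error in my code.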